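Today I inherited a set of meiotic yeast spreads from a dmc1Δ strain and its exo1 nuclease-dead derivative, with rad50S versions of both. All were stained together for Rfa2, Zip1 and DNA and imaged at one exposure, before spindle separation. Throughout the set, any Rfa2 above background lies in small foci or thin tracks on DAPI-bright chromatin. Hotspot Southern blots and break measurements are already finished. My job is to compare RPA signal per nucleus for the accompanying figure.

I will sum Rfa2 over each whole spread and subtract background, treating every strain identically. That ordinary measurement suits these images.

I did stop to recall when it goes wrong. RPA can form large clumps in DAPI-poor parts of a spread, especially when Red1 is low, and they appear even in rad50S cells that cannot resect. A total then includes signal unrelated to resected DNA. Here, though, all the staining is in foci and tracks on chromatin, in the controls as well. There are no clumps to separate, and a special mask would only add arbitrary cutoffs.

So the work is straightforward.

1. I will code the filenames so that I cannot tell the genotypes while drawing outlines.
2. I will take intact, nonoverlapping, Zip1-positive nuclei, aiming for at least 100 per strain. I will choose them without looking at Rfa2 brightness.
3. I will confirm that the Rfa2 channel is not saturated, then outline each spread and record its area and summed intensity.
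4. I will measure background per pixel in an empty patch nearby. The value for that nucleus is summed intensity minus outline area times background per pixel.
5. I will decode the files and plot every nucleus, showing the rad50S strains as the reference for unresected breaks.
6. I will summarize each culture separately and use independent cultures as the replicates. If there is only one per strain, I will call the comparison descriptive.

The axis label will be background-subtracted Rfa2 intensity per nucleus. That quantity depends on how many breaks there are as well as how far each is resected, so I will read it beside the existing break measurements and leave statements about tract length to the blots. Nothing here calls for more strains or more staining, and I can start outlining this afternoon.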